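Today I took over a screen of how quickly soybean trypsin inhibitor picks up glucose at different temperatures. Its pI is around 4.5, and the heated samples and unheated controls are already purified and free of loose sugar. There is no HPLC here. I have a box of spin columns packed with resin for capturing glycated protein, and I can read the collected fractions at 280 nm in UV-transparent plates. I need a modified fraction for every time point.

I should start these boronate spin columns in 100 mM ammonium acetate, pH 8.6, with no magnesium, and settle the salt level before using up the series. The familiar 250 mM buffer is tempting because salt ought to help a negative protein approach a negative ligand. Unfortunately, it can help unglycated molecules stick too, and my plate reader would count them all as product.

I will put replicate unheated and heated aliquots through at 50, 100, 150 and 250 mM. The winner is the condition that retains the least unheated protein without making recovery erratic. For release, I will add 400 mM sorbitol, collect until absorbance returns to baseline, and see whether a stronger solution brings off anything else. Protein stranded on the resin would make glycation look too low.

For each fraction, I will multiply blank-corrected absorbance by volume at a common path length, then calculate eluate/(eluate + flow-through + washes).

I am borrowing numbers from one enzyme on one HPLC column type. Sending both fractions for intact mass analysis will show whether my resin captures most glycated inhibitor and little else.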